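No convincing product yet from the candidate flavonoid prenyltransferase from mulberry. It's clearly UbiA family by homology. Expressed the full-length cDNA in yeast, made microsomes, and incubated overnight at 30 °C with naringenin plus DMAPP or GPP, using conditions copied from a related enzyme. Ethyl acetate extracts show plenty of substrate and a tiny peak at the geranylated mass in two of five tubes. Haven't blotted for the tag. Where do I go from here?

I'd suspect poor expression of the full-length protein first. Most plant flavonoid prenyltransferases carry a plastid transit peptide that yeast can handle badly. Predict the cleavage site with TargetP and make two truncations around it, keeping the first transmembrane helix and using a C-terminal tag.

Meanwhile, blot your existing lysate, low-speed pellet and microsomes, warming samples at 37 °C because boiling aggregates these proteins. No band points to expression, a band mainly in the pellet points to fractionation, and a good microsomal band moves these causes up the list:

- Naringenin may be the wrong acceptor. Known mulberry enzymes use chalcones and stilbenes, so try isoliquiritigenin, oxyresveratrol and resveratrol, plus apigenin and genistein. Use 100 to 200 µM acceptor with 200 µM of each donor separately.
- The borrowed conditions may not suit it. Start with 100 µg protein in 200 µL Tris with 10 mM magnesium chloride, comparing pH 7.5 and 9. Then vary magnesium from 1 to 20 mM, and try 1 mM manganese at the lower pH.
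- The donor may not last, because yeast microsomes contain phosphatases. Incubate for one to two hours, with and without 5 mM sodium fluoride.

Treat the tiny peak as a lead for now. Pool and concentrate the GPP reactions, and compare them with equally concentrated empty-vector and no-donor controls. Geranylnaringenin should give m/z 407.19 in negative mode, with a consistent retention time and flavonoid fragments on MS/MS. Spike a prenylated flavonoid into a blank reaction to check recovery, and if you can get the related enzyme, run it as a positive control for the whole workflow.

If the truncations still give nothing, express the full-length cDNA transiently in Nicotiana benthamiana, where the transit peptide can work normally. Assay crude leaf membranes including the plastids, since the usual clearing spin could discard your enzyme.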